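In dSTORM of fixed whole-mount Arabidopsis roots, denser labeling is not a safe route to a better image. The 1-10 µg/mL of dye-conjugated antibody typical for animal cells can leave no clear microtubules in the reconstruction, a failure known from bench experience rather than a matched comparison.

Keep the primary at 1.0 µg/mL and titrate the fluorescent secondary, which affects localization precision most, starting near 0.04 µg/mL. Expect an estimated resolution of about 40 nm. Stop diluting before filaments lose continuity, since bench experience is that more dilute labeling leaves them incomplete.

A workable way to label fixed, permeabilized roots is to reduce autofluorescence with 1 mg/mL NaBH4 for 20 minutes, block for 3 hours in 3% BSA with 50 mM glycine, and apply the primary overnight at 4°C. Wash, apply Alexa Fluor 647 F(ab')2 secondary for 3 hours at 37°C, wash five times, postfix, and mount in oxygen-scavenging buffer with 1% β-mercaptoethanol. Illuminate just below the critical angle, which lowers background and resolves microtubules better than epi-illumination but does not by itself rescue standard labeling. Keep the roots whole, because freeze shattering improves estimated resolution but disrupts microtubules.

Precise localization needs many photons over little background, and excess fluorescent secondary raises background and worsens localization. Why reconstruction can fail outright remains open. Crowded labels may produce overlapping blinks, or stray secondary may be trapped in the tissue, in which case better washing or blocking might also work. Dilution helps under either explanation.

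Results on labeling concentration differ between labs, so check it by imaging matched roots at your usual secondary concentration, 0.1 µg/mL and 0.04 µg/mL. Keep whichever gives the best localization precision with continuous filaments.

These concentrations work for cortical microtubules in the outer cells of 3-5-day-old roots, from the root cap to the differentiation zone, with one antibody pair carrying about 4.5 dyes per secondary fragment. The optimum depends on the conjugate. Other conjugates, targets, species and deep cell layers are untested, so treat the amounts as starting values there.

By default, start whole-mount roots at 1.0 µg/mL primary and about 0.04 µg/mL secondary, with your usual concentration alongside on the first run.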